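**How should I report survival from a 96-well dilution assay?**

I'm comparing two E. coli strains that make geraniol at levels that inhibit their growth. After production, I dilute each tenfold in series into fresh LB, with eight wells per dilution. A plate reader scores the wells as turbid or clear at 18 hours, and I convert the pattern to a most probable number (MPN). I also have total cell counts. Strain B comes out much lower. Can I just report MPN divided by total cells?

Yes, but only once clear wells have stopped turning positive. At the dilutions that determine your MPN, a well holds just one or a few survivors. If geraniol stress delays their first division, that well reads as empty at 18 hours. The delay can vary between similar strains, so your cutoff penalizes whichever recovers more slowly. B might even be the more viable one.

Continue incubating with protection against evaporation, and include medium-only wells to catch contamination. Rescan daily, logging when each well first becomes turbid. When neither strain has gained a positive well on two successive days, recompute MPN/mL from the final pattern and divide by total cells/mL. State the time needed to reach that pattern as a separate result. If the plates are gone, repeat the assay, because adding more wells at 18 hours won't remove the bias.

I'd run it for no less than five days. Stressed producers can need about that long on agar, though the evidence is slim and broth may differ. Comparing each strain's 18-hour MPN with its final value will tell you whether the shortcut is usable.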